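The pipette of an ion-conductance microscope hovers nanometres above the surface whose height it records. That gap shrinks over strongly charged material, which therefore reads too low. A weakly charged film on a strongly charged support can look thicker than it is.

In the fly gut, outline shape is used to score stem cell defects, but bigger cells have more convoluted outlines anyway. The cell-death inhibitor DIAP1 can enlarge them, for unknown reasons, and so imitate a shape defect. In both cases a second quantity moves the reading, and the intended one gets the credit.

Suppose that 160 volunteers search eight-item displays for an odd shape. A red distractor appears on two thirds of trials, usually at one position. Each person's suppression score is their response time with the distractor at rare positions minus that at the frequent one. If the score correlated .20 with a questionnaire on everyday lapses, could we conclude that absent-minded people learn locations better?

This score measures the reduction of a cost, and people start with different costs. Wherever there is more to reduce, equal skill tends to yield a larger reduction. Here the counterpart of charge or cell size is capture, the delay that the distractor causes. Easily captured people get higher suppression scores, so if they also report more lapses, they will look like better learners without being so. The conclusion must wait for these checks.

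1. Keep the distractor-absent trials. Calculate capture as rare-position minus distractor-absent time, using correct responses.
2. Use separate rare-position trials for the two scores, to avoid shared noise.
3. Report the questionnaire correlation raw and adjusted for capture, with intervals.
4. Recalculate split-half reliability and both correlations without bivariate outliers. This score has the additional weakness that a few extreme people can supply most of its reliability.
5. Credit learning only if the association survives both adjustment and outlier removal.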